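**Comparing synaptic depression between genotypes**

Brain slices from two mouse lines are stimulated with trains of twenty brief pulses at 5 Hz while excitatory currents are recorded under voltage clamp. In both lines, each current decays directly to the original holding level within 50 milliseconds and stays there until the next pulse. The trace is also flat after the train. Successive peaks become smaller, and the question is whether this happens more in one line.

An early-to-late decline can mislead when each response leaves an undershoot that accumulates beneath later ones, as in block-design fMRI. The dip after the train must then be accounted for. Here, pulses are 200 milliseconds apart and each current ends within 50, leaving no tail to accumulate.

The standard ratio therefore serves. Measure each peak from its preceding baseline, divide the mean of the last five by the first, and compare genotypes with cells nested within animals. A lower ratio indicates stronger depression, and no offset adjustment is required.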